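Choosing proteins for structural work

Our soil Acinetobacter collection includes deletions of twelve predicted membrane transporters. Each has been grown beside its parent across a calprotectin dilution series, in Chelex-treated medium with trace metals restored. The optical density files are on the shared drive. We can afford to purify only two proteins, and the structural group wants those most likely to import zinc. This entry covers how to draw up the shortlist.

1. Check the medium before ranking anything. Calprotectin withholds manganese as well as zinc. If both were scarce, the parent may have grown as badly as a true zinc-uptake mutant, and you could discard your best target.

2. Repeat such runs with 25 µM final manganese and no added zinc, and base the shortlist on this series. Once manganese needs are met, growth can reflect zinc uptake.

3. Verify the surplus. Each 24 µg/mL of calprotectin captures about 1 µM manganese, so this recipe covers a 0–400 µg/mL range.

4. Include neither-metal, zinc-only and both-metal controls, using 25 µM additions. Zinc rescue alone proves little, because excess zinc also fills the protein's manganese site.

5. Review the raw curves and normalize 10–12 hour growth to each strain's calprotectin-free wells in matching medium. This keeps generally slow growers from topping the ranking.

6. Advance candidates whose deficit reverses with zinc and complementation and recurs with 10–25 µM TPEN in rich medium, since purification is costly.

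Experience across laboratories is mixed, so check manganese tolerance, dosing and timing on a pilot plate before repeating the panel.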